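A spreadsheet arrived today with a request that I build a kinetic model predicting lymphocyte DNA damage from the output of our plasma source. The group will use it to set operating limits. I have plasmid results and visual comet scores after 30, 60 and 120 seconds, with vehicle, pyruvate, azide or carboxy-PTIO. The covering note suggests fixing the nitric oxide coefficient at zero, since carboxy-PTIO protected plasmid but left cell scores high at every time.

That zero would carry through to every operating limit, so I need to know whether it is justified. The sheet has no cells given scavenger without plasma. High scores could mean either that removing nitric oxide does nothing or that the reagent breaks cellular DNA. Carboxy-PTIO can produce something like 60% damage in lymphocytes unaided, and a cell-free plasmid test would miss it. I cannot assume that happened here, as the evidence is limited and it seems harmless or protective in some other cells and assays. I will get it checked before fitting anything.

1. My priority is a set of unexposed lymphocytes with each scavenger and solvent, plus buffer and a positive control. Concentration, embedding, incubation time and temperature must reproduce the original runs.
2. For anything above buffer by more than replicate noise, I will ask for a lower dose or shorter incubation, with proof that plasmid protection survives. Otherwise we need a substitute.
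3. I then need at least three independent time courses pairing scavenger with vehicle, including zero exposure and staying below saturation.
4. I will look at raw curves first. One that is elevated from the outset and stays level signals reagent damage. One that begins normally and climbs less steeply signals protection. If it follows vehicle all the way, I can consider poor entry, depletion or an irrelevant target.
5. Only for low, comparable baselines will I compute protection as 1 − (S − S₀)/(V − V₀), where S and V are the exposed scavenger and vehicle values and S₀ and V₀ their unexposed counterparts. A toxic, flat series would return 1, swapping an unsupported zero for an unsupported claim of total protection.
6. Before assigning a coefficient to one species, I want agreement from a chemically different scavenger or a direct measurement, since these reagents have overlapping targets.

Meanwhile, I will mark the nitric oxide term as undetermined, list reagent damage as a possible confounder, and treat the plasmid results as applying only to naked DNA.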